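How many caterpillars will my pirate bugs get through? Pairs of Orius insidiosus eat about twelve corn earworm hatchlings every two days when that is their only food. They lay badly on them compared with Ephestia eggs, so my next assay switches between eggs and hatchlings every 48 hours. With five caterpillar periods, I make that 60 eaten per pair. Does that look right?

Expect nearer 20. Your twelve came from chronically underfed bugs. After two days on eggs, they can mostly wait for the next serving, apparently living on reserves, even when caterpillars are the only food present. Multiply your baseline by about 0.3: 12 × 0.3 × 5 gives 18. That is 15% of what continuous caterpillar feeding would give, and any prey-borne dose probably shrinks similarly. The factor is not widely tested, so offer a surplus and count survivors over a few cycles, correcting for losses in dishes without bugs.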